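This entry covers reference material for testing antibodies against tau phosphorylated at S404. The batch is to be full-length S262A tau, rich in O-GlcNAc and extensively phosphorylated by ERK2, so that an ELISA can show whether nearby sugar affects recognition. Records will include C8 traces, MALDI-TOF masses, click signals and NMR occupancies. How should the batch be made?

1. Glycosylate first, using 0.83 mM tau, 10 µM O-GlcNAc transferase and 10 mM UDP-GlcNAc (three days, 31°C, pH 7.6). Starting with ERK2 adds about 40% more sugar but, on limited evidence, leaves no C8 enrichment detectable by MALDI-TOF.
2. Heat at 75°C, centrifuge, and run C8 (21.5–41% acetonitrile, 0.1% TFA, 25 minutes). Glycosylation is incomplete, so pool the richest fractions by mass and click signal.
3. Lyophilize, desalt, reglycosylate and refractionate the remainder to recover more. Expect to retain about a third overall.

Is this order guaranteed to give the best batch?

No. It does enrich this protein, reaching about 60% sugar at S400, but better final yield or occupancy than the reverse order hasn't been shown.

4. Treat 100 µM tau with activated ERK2 and Mg-ATP (five hours, 37°C), then heat, centrifuge, desalt and lyophilize. ERK2 fills S404 despite the sugar, whereas brain extract phosphorylates it less, which would confound the ELISA.
5. Compare masses and NMR occupancies with an unglycosylated control, expecting about 17–19 phosphates in both. Release the batch once sugar enrichment and matching S404 phosphorylation are confirmed.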